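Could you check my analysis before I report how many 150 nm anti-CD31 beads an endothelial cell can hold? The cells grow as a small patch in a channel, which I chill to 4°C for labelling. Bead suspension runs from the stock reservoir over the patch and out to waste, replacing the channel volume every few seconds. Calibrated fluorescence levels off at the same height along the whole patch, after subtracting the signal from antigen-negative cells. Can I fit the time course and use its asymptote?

Yes, go ahead with the fit. A plateau can understate capacity when cells sit in one batch of beads, possibly because the few beads that bind well run out while most remain free. In that setting, you would supply fresh batches until loading stopped rising. Your suspension passes over the cells once and goes to waste, so they are already meeting unused beads throughout the plateau. Fit the corrected counts to b(t) = A(1 − exp(−kt)), and report A as the capacity of the exposed cell surface under your flow conditions.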